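In macrophage-like THP-1 cells expressing non-infectious HIV-1 Gag–GFP, the N-myristoyltransferase inhibitor PCLX-001 raises supernatant p24 while particle release becomes undetectable. At 1 µM for 72 hours from Gag induction, p24 roughly triples and cellular Gag is unchanged. ELISA counts both soluble and particle-associated antigen, so using it on whole supernatant makes blocked assembly look like increased budding.

**How should I measure particle release?**

Measure pelleted Gag from treated and vehicle cultures. Clear the supernatant at 3,000 g for 10 minutes, then spin it through 20% sucrose at 35,000 rpm in an SW 55 Ti rotor for 1 hour at 4°C. Resuspend each pellet in 100 µl and blot 30 µl for Gag. This requires an ultracentrifuge. Include a treated sample spiked with 4 ml of vehicle supernatant to confirm recovery, and report an empty lane as below detection.

**Where does the extra p24 come from?**

It is likely unassembled, soluble Gag, but how it leaves the cells is unknown. Living cells may release it, or damaged cells may leak it. Viability is normal at 1 µM, but staining harvested cells can miss those already lysed, and 2 µM is toxic. Pelleting is needed either way.

**Does this apply to my system?**

The opposite readings are established for this drug in one engineered, protease-deficient line. The drug also blocks particle release from transfected HeLa cells. In already infected primary macrophages it lowers cellular Gag, so their supernatant p24 need not rise. With other cells, inhibitors or myristoylation-site mutants, assume neither a rise nor a reliable ELISA.

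**How do I check?**

Before relying on ELISA in another system, split cleared supernatant from treated and vehicle cultures. Run ELISA on one part, and pellet and blot the other, keeping bands in the linear range. If the vehicle or spiked lane is empty, fix recovery or detection and repeat. If the readouts change by different factors, even in the same direction, report pelleted Gag. This detects a mismatch without identifying its cause. If they change in proportion, ELISA tracks pelleted Gag for that treatment, dose and time.

**When is ELISA alone right?**

Use it to measure total extracellular antigen, confirm that a culture makes Gag, or quantify particles already separated from soluble protein. When the question is whether inhibiting myristoylation changes particle release, decide from pelleted Gag.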